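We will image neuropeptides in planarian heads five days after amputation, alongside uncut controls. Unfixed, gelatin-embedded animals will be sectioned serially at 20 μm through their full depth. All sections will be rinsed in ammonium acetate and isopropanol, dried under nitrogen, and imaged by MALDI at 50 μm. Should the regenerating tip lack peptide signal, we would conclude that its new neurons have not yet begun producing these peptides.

A reviewer's first thought is that the section might miss the small new ganglia, but cutting through the full depth answers that.

My concern is that the conclusion rests on an absence in the most delicate part of a specimen that has been wetted and dried. Evaporation puts a porous body under capillary tension, and the weakest regions are liable to give way first. Such tension is the probable cause of cracking in rinsed planarian sections, and here the region at risk is the regenerating tip. If it fragments or falls away while the mature control heads hold together better, you will underestimate its peptides and mistake missing tissue for delayed differentiation.

Drying damage is serious even at 50 μm, and substituting a desiccator will not prevent it. Please specify supercritical CO₂ drying for both groups. It minimizes cracking, and neuropeptides remain detectable and localized, although the evidence is qualitative. After 10 s in ice-cold 150 mM ammonium acetate and 30 s in isopropanol, sections should go directly under isopropanol in a critical point dryer. Fill slowly with liquid CO₂, purge for 4 min, hold above 1200 psi and 31 °C for 4 min, and depressurize slowly with the chamber warm. Since some loss remains possible, photograph each tip before rinsing and after drying, and report a lack of signal only for tips shown to be intact.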